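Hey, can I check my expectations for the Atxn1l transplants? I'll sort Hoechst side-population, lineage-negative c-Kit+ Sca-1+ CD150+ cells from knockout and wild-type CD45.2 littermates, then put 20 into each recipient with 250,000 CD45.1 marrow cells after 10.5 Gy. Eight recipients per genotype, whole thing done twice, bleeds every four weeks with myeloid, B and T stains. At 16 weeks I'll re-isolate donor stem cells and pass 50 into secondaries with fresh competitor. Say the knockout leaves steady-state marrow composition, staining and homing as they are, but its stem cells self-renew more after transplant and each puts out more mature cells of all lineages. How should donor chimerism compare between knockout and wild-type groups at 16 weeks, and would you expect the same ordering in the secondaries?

The comparison depends on 20 sorted cells meaning the same thing in both genotypes. If the knockout altered Hoechst efflux or marker expression, your gates could capture different proportions of true stem cells. But you've specified unchanged marrow composition and staining, and both groups go through the same stringent sort, so there's no reason to expect unequal starting purity. With homing and competitor dose also matched, the difference comes from what the cells do after engraftment.

More self-renewal builds a larger donor stem cell pool, and greater output per cell raises its blood contribution further. Twenty-cell grafts will vary considerably between mice, but 16 recipients per genotype should reveal a substantial effect. Transferring a fixed 50 cells resets the advantage in numbers, so the gap needn't widen, but those cells still carry their intrinsic advantage against fresh competitor.

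I'd expect higher CD45.2 chimerism in the knockout group at 16 weeks, across myeloid, B and T cells, and the same ordering, knockout above wild type, in the secondaries.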